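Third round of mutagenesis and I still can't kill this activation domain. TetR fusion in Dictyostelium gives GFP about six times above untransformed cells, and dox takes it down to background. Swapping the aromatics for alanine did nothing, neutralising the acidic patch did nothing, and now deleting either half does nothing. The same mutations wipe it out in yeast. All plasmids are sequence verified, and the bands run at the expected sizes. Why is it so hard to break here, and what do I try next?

My best bet is that your domain isn't driving the signal, even though it works in yeast. Dox releases the whole fusion from DNA, so shutoff doesn't show which part activates. TetR alone can drive expression in Plasmodium berghei, and it or the linker could be doing so here, though that needs testing.

Pause the mutagenesis and compare reporter alone, TetR alone, TetR with the linker, and your full fusion, all with and without dox. Use single copies at one locus if you can, or several independent transformant pools, since copy number varies. Check that protein levels are similar. Your domain's activity is the excess over the TetR controls without dox.

If TetR or TetR-linker matches the fusion, your domain adds nothing detectable here. Change the linker or DNA-binding domain, and try an activation region from a Dictyostelium factor as a positive control. If reporter alone matches, you have promoter leak and a separate dox effect.

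If the fusion clearly exceeds the controls, suspect redundant halves or a saturated reporter. Mutate each half in isolation, and retest with lower activator expression or fewer operators.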